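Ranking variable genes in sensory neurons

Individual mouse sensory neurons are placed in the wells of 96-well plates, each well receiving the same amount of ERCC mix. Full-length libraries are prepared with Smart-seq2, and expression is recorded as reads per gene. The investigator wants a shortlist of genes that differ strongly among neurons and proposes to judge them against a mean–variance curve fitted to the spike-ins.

The proposal is the standard one for these data. Such curves can mislead in droplet UMI experiments, where endogenous technical noise is nearly Poisson after depth adjustment and spike-ins may be much noisier. Reports on that behaviour are mixed, and droplet users should check it with uniform RNA. Here, however, the measurements are reads from plates. One captured molecule yields many reads, in numbers that vary with amplification, so technical variance really does exceed Poisson and must be estimated.

Calculate size factors separately for spike-ins and endogenous genes, and normalise each set. Find every transcript's mean μ and squared coefficient of variation, CV². Fit CV² = a/μ + b to the adequately detected spike-ins, then rank genes by observed CV² divided by the fitted value. Exclude genes too weakly expressed for a stable estimate.

Confirm that the spike-ins span the relevant expression range, and that leading genes recur across plates. Because added RNA does not experience cell lysis, the curve remains an approximation, and important candidates deserve independent confirmation.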